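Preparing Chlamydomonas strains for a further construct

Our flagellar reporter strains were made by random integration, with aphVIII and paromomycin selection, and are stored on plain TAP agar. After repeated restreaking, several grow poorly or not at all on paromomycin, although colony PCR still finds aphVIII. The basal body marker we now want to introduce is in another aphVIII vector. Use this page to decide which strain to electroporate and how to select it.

1. Choose a strain that has completely lost both resistance and aphVIII transcript. Spot it on the normal selective dose beside wild type and a resistant strain, then run RT-PCR with a housekeeping control and RNA from the resistant strain. Poor growth is not good enough, because a partly silenced marker can fill plates with untransformed survivors.
2. Keep candidates regardless of their colony PCR band. DNA that is not expressed gives no resistance, so excluding its carriers may waste usable strains.
3. Electroporate a full batch without DNA and plate it with and without paromomycin. Require empty drug plates and healthy recovery on the others, since dead cells would also look sensitive.
4. Introduce the new vector into the candidate and wild type, keeping the same dose and another no-DNA control. This comparison matters because the rationale comes from limited experience in Phytophthora sojae, where fresh nptII works despite a silent copy. Algae may differ.
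5. Restreak colonies and verify the new construct and its expression, since resistance guarantees neither. Change markers if background persists or only wild type yields transformants.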